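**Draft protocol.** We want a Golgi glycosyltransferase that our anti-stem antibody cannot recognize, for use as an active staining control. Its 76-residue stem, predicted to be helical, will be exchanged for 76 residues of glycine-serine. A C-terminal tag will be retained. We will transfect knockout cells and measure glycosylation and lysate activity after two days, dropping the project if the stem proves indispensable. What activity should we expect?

**Comments.** Losing the means to detect the enzyme is the obvious worry, but the tag answers it.

The draft does, however, rebuild a whole segment to remove one property. Other properties housed there tend to change too, and their effects are mistaken for the intended one. Similarly, a mutation that stops influenza polymerase binding RNA caps speeds its movement, probably partly by loosening a host contact. A cleaner cap-binding mutant moves normally.

Here the extra casualty is spacing, because an extended chain reaches over twice as far per residue as a helix. Activity could fall, perhaps by half, and you might abandon a workable control.

Copying the residue count does not reproduce the length. Both overlong and minimal linkers can lose activity that an intermediate preserves, although this comes from one enzyme and your optimum may differ.

1. Order linkers of about 4, 42 and 76 residues, with 42 as the leading candidate.
2. Express them alongside wild type, measuring cellular product and activity divided by enzyme abundance.
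3. Check weak variants for endoplasmic reticulum retention, which another length might fix.
4. Decide whether the sequence is dispensable from the best replacement, trying neighbouring lengths if none fully rescues.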